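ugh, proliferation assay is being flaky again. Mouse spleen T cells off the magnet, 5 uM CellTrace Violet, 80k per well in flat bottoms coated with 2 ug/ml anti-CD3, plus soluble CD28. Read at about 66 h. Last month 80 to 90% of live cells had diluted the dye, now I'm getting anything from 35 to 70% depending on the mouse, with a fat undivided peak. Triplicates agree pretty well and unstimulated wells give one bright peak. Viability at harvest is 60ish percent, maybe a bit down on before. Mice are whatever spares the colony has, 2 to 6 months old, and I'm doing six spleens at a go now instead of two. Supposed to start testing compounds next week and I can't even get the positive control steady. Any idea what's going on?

My best bet is the move to six spleens. Longer handling stresses the cells, and overloading the isolation lowers purity, leaving non-T cells in your undivided peak. Agreeing triplicates also point to the prep or mouse. Count before selection, scale the reagents, keep waiting cells cold, and time any red cell lysis per tube. Recount before labeling too, since CellTrace is harsher on sparse cells in protein-free buffer.

The quickest check is to stain your next harvest for CD4, CD8, CD19 and CD25. Undivided cells lacking CD4 and CD8 mean poor purity. CD25-low T cells suggest weak stimulation, so coat fresh plates overnight at 4°C with 5 µg/ml anti-CD3 and use 2 µg/ml anti-CD28. CD25-high undivided cells suggest poor health, so try 2.5 µM dye and fresh medium with 50 µM 2-mercaptoethanol.

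The mice come next. That age range alone shouldn't do this, but spares may carry relevant genotypes or be unwell.

This week, split one young wild-type spleen, processing half promptly and half at your six-spleen pace. Test both with your usual coating and CD3/CD28 beads at 1:1. If only the slow half struggles, it's handling, while beads rescuing both implicates the coating.

For the compounds, fall back on two or three pooled, matched spleens per run, which should fill a couple of plates.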